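A signal that is locked or bonded in place often survives conditions that disrupt its surroundings.

In RNA pulldowns, the detergent Empigen strips away loosely associated proteins. The exon junction complex, however, is closed around its RNA and holds fast, so that even a subunit bound only through its partners still retrieves spliced RNA.

In tissue proteomics, biotin tags remain usable after an avidin-based stain, Deep Space Black, that might be expected to block them. Stained and unstained sections yield similar protein profiles, probably because hot detergent removes the avidin and spares the covalently linked tag.

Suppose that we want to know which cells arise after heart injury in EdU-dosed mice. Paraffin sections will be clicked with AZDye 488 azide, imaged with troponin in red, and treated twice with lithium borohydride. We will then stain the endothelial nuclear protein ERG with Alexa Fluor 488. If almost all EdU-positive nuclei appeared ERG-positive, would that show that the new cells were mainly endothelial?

The claim depends on eliminating a bonded label, just the kind that tends to persist. The cases match in pattern, though not in known mechanism:

- **The held signal** is clamped RNA, biotin or clicked dye.
- **The presumed obstacle to detecting it** is Empigen, staining or borohydride.
- **Survival** preserves data in the first two, but creates false positives here.

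Labelled fibroblasts and immune cells would therefore be called endothelial, and the overlap would be uninterpretable.

Clicked AZDye 488 keeps shining after two borohydride treatments, even though its antibody-bound relatives bleach. Stain an adjacent section with ERG in far red, and treat green as taken once EdU is clicked. If only green ERG is available, image it, bleach at 1 mg/mL for 15 minutes, confirm darkness, and then perform the click, which tolerates the earlier treatment.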